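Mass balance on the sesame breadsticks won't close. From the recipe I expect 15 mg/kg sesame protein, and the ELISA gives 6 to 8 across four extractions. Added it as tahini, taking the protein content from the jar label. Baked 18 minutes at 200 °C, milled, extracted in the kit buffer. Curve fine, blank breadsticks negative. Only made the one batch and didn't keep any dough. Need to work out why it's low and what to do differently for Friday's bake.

Baking is my best bet, as heated sesame protein extracts and binds less well, and 40 to 55% recovery is plausible. The kit may also under-read roasted tahini before you bake it.

For Friday:

1. Check that the 15 uses baked weight and that the kit reports sesame protein rather than whole seed.
2. Stir the tahini thoroughly, since it separates, and premix it into the recipe's oil.
3. Assay the diluted tahini. A low result implicates kit response or the label value.
4. Freeze some dough, and weigh before and after baking. Good recovery in dough alone points to heat.
5. Spike blank breadstick extract with kit standard. Low recovery means interference, so dilute further.

If heat is responsible, try a processed-food extraction or another kit, or report the recovery alongside your results. Recovery after baking may be lower at lower concentrations, so before using it to correct other results, check it in batches bracketing the level you need to judge.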